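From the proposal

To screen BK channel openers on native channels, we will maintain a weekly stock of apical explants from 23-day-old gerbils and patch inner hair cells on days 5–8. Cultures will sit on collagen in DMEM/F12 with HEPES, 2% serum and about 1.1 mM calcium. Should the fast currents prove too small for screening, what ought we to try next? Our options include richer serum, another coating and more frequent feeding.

Reviewer's comment

All three options address cell health, yet the stock must also hold a specialised state for days. A well-nourished cell can still abandon that state if the activity supporting it stops. Here the calcium in the medium closes most transducer channels at rest, removing the depolarisation that maintains the adult currents. None of your options is aimed at this, so you could spend months on them and then discard a usable preparation.

Expect small currents. Gerbil cells last at least eight days in ordinary medium, but fast BK is gone by about day 5, just as your screening begins. An immature inward rectifier returns too, at roughly 100 pA by day 8.

Change the calcium first, and do so from plating. Add roughly 2.2 mM HEDTA and confirm about 40 µM free calcium, which increases the resting transducer current and preserves more BK. Depolarising with 40 mM potassium also delays the loss, but less effectively. Measure baseline BK on each screening day against acute tissue, and use only days on which enough remains.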